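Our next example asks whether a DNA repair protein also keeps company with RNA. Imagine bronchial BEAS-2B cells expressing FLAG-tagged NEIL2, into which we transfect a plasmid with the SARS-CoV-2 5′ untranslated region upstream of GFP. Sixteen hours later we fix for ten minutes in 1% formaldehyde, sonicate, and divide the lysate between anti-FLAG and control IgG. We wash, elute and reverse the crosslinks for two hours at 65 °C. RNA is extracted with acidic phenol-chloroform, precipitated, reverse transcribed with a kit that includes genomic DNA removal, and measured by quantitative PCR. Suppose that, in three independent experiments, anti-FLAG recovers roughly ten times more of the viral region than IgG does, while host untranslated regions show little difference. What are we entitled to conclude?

I first ask whether IgG really cancels DNA contamination. NEIL2 binds DNA, so anti-FLAG could recover crosslinked plasmid that IgG misses, and the plasmid carries the same amplicon. The host regions would not expose this, because their DNA is present at far fewer copies.

How much would survive, though? Acidic phenol removes most DNA, and the kit provides a second, independent removal step. Roughly, I would expect a thousandfold or greater depletion together. Plasmid would then have to outnumber RNA in the eluate by a similar factor to dominate, despite sixteen hours of reporter transcription. That seems unlikely, although a reaction without reverse transcriptase would check it directly. A signal five or more cycles later would put DNA at about 3% or less.

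Next I ask what else separates the viral region from the host regions. It sits on an abundant, plasmid-derived message attached to GFP. Comparing each target with its own IgG value largely accounts for abundance and bead stickiness, but it cannot show which part of that message recruits NEIL2. Formaldehyde also captures proteins that are merely neighbours in a complex. These points limit the interpretation without undoing the enrichment.

I conclude that tagged NEIL2 associates in these cells with RNA containing the viral 5′ untranslated region, in preference to the host regions tested. Showing that the viral sequence is responsible would take a GFP-only comparison, and showing direct binding would take purified components or ultraviolet crosslinking.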